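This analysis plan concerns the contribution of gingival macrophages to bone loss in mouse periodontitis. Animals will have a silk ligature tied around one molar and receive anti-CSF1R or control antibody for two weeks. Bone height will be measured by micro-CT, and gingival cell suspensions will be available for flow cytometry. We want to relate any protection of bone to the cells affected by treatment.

Measure which gingival subsets disappear before attributing anything to macrophages. Depletion patterns and markers transfer poorly between organs. In acutely infected mouse tongue, limited evidence indicates that four days of blockade removes Langerin⁺ dendritic cells, which are CD64-high, while Langerin⁻ macrophage-like cells remain near control numbers. Two weeks in gingiva may differ again.

We will therefore split live CD45⁺CD11c⁺MHCII⁺ cells by Langerin and CD11b, separate Ly6C⁺CCR2⁺ monocytes, and also count macrophages outside that gate. Absolute counts will be compared with ligated controls, and Zbtb46 expression will help check lineage, which CD64 cannot settle.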